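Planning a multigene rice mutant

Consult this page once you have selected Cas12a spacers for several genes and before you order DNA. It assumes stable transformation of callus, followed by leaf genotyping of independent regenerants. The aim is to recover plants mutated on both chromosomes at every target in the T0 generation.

1. Build every guide as a hammerhead-crRNA-HDV unit, and join the units by Golden Gate behind their own strong Pol II promoter. This combination matters most. Although Cas12a processes arrays, a compact array with only terminal ribozymes usually gives a minority of complete mutants, even from a dedicated promoter.
2. Express the nuclease from another strong Pol II promoter, because sharing a transcript lowers recovery even with individual ribozymes. Avoid long U6-driven guide transcripts, which edit poorly.
3. If space forces a shared transcript, end its array with an extra direct repeat and expect fewer knockouts.
4. Check designs locally with identical spacers and at least 30 lines each. Findings differ between labs, and culture below 32 °C may change the ranking.
5. Record sites as wild type, monoallelic, biallelic or chimeric, confirming digests by amplicon sequencing. Rank by the fraction f biallelic everywhere, since merely counting edited sites hides surviving alleles.
6. Regenerate at least ln(0.05)/ln(1-f) lines for a 95% chance of success. Allow more for longer target lists, because rates fall.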